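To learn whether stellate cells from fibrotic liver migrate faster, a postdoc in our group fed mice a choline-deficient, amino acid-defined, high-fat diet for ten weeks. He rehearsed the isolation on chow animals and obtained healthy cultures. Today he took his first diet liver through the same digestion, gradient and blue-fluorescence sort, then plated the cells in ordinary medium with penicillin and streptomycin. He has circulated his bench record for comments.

The most important correction is to start antibiotics at digestion. Preparations from these livers can be contaminated every time, probably because gut bacteria reach the organ during life. A clean chow rehearsal does not test for that, and treating only the medium leaves bacteria unchecked for hours.

He should supplement the digestion, wash, gradient, staining and sorting buffers with 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin, exempting only the EGTA perfusion. Antibiotics should stay in the medium because some bacteria may survive. Their effects over a week of culture are untested, so chow cells need equal exposure. I would pilot one diet mouse with a chow control and a buffer-only well, looking for bacteria each day.

He also should not assume that fibrosis means droplet loss. Roughly a third of the gradient cells may be enlarged, fragile, droplet-filled and green under 488 nm excitation. He should collect these apparent stellate cells separately, then co-stain for desmin, CD45 and F4/80, since they share features with macrophages.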